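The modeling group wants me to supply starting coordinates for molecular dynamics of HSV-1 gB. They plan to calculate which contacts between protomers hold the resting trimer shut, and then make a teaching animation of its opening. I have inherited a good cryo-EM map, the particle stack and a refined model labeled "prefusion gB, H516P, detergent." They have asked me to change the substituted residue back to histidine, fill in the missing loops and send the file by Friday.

The H516P on that label matters more than any missing loop. A proline in the central helix traps gB in the primed intermediate, because closed gB, like postfusion gB, needs that helix straight. Restoring histidine on screen will leave the backbone open, and the simulation would begin with some of the contacts of interest already broken.

I will check the map for a cracked apex, helices kinking near 511 and domain II sitting nearly two helical turns too low. Poor density around the tether at 90–105 would also fit priming.

The coordinates should instead come from closed wild-type protein. If no suitable model is available, I need to express tagged residues 31–904 with a signal peptide in human suspension cells, extract in DDM/CHS at pH 8, and isolate the sealed, straight-helix class by three-dimensional subclassification. It should be the large majority. S392C/A527C would make the sample uniform, but its distorted loop could bias a contact analysis.

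I will tell the modelers today, adding that priming might be natural flexibility, so their animation should not present it as obligatory.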